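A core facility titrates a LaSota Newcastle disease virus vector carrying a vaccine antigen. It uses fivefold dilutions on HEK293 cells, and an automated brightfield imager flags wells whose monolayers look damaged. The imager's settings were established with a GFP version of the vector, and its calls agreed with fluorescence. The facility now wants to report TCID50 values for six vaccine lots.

**1. Does agreement with GFP validate the vaccine assay?**

No. Visible damage depends on the construct. A reporter can mark HEK293 clearly while the vaccine leaves only isolated rounded cells. The imager then passes infected wells as healthy and underestimates titer. DF-1 cells may show nothing at all.

**2. What should go under the camera?**

Use adherent Vero, seeded at 15,000 per well in serum-free VP-SFM with glutamine. A day later, replace the medium with 100 µL of diluted virus containing 1 µg/mL TPCK-trypsin, which mocks also receive. Incubate at 37°C and image on days 4 and 7. Reset the software using the vaccine itself, so it detects aggregates and monolayer disruption absent from mocks.

**3. How is the result calculated and checked?**

Use log10(TCID50/mL) = x + 0.699(S − 0.5) + 1. Here x is the log10 reciprocal of the last fully positive dilution, and S totals positive fractions from that dilution onward, inclusive. Evidence for the cell ranking is limited, so run one lot on triplicate plates of both lines and verify the imager's calls by eye.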